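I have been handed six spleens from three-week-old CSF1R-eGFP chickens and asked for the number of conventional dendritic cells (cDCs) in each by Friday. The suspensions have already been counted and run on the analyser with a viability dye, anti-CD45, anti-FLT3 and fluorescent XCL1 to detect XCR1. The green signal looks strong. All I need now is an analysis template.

Ordinarily I would start with the green cells, since cDCs express CSF1R. That would lose roughly a fifth of them, because some show little or no eGFP despite carrying just as much surface CSF1R. So I will plot FLT3 against XCR1 on all live CD45-positive singlets and take the FLT3-high XCR1-positive cluster. Its share of live singlets, multiplied by viable cells recovered, gives my total. Only then will I look at eGFP, to describe those cells. The one-fifth figure rests on little evidence, so I will measure it in each spleen.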